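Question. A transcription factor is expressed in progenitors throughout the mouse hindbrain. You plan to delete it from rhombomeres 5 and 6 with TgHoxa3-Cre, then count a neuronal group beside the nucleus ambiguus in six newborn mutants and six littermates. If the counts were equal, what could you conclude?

Model answer. A null result depends on the intervention having reached the relevant cells. Any that escape develop normally, making the target seem unimportant. Similarly, small tracer injections miss the earliest-born cortical neurons, which are then wrongly excluded from a projection class.

Here the escapers would be progenitors that never see Cre, and we might wrongly decide that the group doesn't need the gene in r5/r6.

TgHoxa3-Cre covers r5 and rostral r6 but misses caudal r6, so that region remains untested. Repeat the deletion with MafB-Cre, which covers all of r6. Verify both domains in E11.5 reporter embryos, using Egr2-Cre to locate the r5/r6 border. Loss with MafB-Cre alone would suggest a requirement in caudal r6, once late Cre expression in the neurons is excluded.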